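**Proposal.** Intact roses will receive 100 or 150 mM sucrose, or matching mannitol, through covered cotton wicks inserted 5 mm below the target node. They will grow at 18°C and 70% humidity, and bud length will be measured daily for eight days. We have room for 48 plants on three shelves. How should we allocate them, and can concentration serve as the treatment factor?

**Review.** Analysing by reservoir concentration assumes that the solute survives its passage along a fibrous carrier. Strong solutions can solidify partway, probably as water evaporates, so recipients get less than their assigned dose. With rose wicks this can happen at 300 mM sugar and above, making sucrose seem ineffective and calling for feeding through a cut rachis. No amount of replication would remove that bias.

Your highest concentration, however, is 150 mM. Wicks deliver sugar at up to 200 mM at this temperature and humidity, so the method and the treatment labels can stand. Randomize four plants from each of the four treatments to every shelf, giving twelve per treatment. Treat shelves as blocks and daily lengths as repeated measures, and compare each sucrose concentration with its own mannitol control.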